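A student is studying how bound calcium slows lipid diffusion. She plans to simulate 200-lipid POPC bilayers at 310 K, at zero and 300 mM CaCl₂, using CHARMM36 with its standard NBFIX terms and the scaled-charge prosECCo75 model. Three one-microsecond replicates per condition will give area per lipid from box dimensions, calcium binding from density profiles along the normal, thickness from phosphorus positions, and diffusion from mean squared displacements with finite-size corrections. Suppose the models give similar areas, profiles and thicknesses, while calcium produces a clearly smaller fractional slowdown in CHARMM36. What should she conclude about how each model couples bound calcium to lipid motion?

The tempting reading is that both models bind the same amount of calcium and that each bound ion restrains lipids less in CHARMM36. Similar areas and thicknesses do make differing membrane condensation an unlikely explanation. Different baseline mobilities are largely removed by comparing fractional slowdowns, and box-size effects should be secondary with matched systems and consistent corrections. Slow ion exchange could limit sampling, but a clear difference across three microsecond replicates is unlikely to be noise alone.

That reading also requires that calcium at the same depth be bound in the same way, which a density profile cannot establish. It averages over the membrane plane, so a fully hydrated ion among the headgroups can look much like one directly gripping phosphate oxygens on two or three lipids. The first may exchange rapidly and impose little drag, whereas the second can make several lipids move together.

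The models could plausibly differ in just this respect, because they correct overbinding by different means. NBFIX increases the preferred separation of particular calcium–oxygen pairs while leaving the ion's full charge, so it may suppress direct contact yet retain hydrated calcium at the interface. Charge scaling weakens attraction to both water and lipid and may still permit direct coordination. Fewer contacts in CHARMM36 would then explain the smaller slowdown even if each directly bound ion had an identical effect. This is a credible explanation, though the stated measurements cannot confirm it.

She should conclude only that similar interfacial calcium accumulation produces less slowing in CHARMM36. Before attributing that to coupling, she should use the existing trajectories to separate direct from water-mediated binding, with the cutoff at the first minimum of the calcium–lipid oxygen radial distribution, near 0.3 nm, and measure how many lipids each ion holds and for how long. If those contacts differ, the models disagree about what bound calcium is. Only if they match is weaker coupling to lipid motion the supported interpretation.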